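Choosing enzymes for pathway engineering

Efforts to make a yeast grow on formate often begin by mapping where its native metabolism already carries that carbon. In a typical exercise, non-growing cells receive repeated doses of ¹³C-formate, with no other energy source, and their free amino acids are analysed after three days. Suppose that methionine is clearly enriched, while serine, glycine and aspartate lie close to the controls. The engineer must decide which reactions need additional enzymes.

These data cannot identify missing reactions. Pools labelled on the first day can fade by the third despite feeding, although methionine may retain its label. The probable reason is that formate supplies too little energy, so assimilation stalls and unlabelled biomass carbon replaces the tracer. Before selecting enzymes, repeat the map at about 24 hours. At each dose, divide the fall in formate concentration by elapsed time and cell density, and harvest early if that rate drops sharply. Because the timing is only loosely established, include a later sample for comparison.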